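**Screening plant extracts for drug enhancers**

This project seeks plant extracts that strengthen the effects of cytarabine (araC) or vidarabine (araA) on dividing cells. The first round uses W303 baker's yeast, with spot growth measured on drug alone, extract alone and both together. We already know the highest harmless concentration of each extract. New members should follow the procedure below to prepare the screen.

1. **Build the tester with two human enzymes, adenosine kinase and deoxycytidine kinase.** An enhancer needs some drug activity to enhance, and ordinary yeast largely fails at the initial phosphorylation. One LEU2 cassette can carry both genes.
2. **Do not borrow the transporter-plus-kinase layout of DNA-labelling strains.** Entry is not the main obstacle here, and araA is a poor substrate for deoxycytidine kinase. Replacing adenosine kinase with hENT1 could cost you araA hits.
3. **Pour defined plates free of thiamine, adenine, uracil and leucine.** Cells take up enough drug unaided on this medium. Restore ADE2 and URA3 first so that they can grow.
4. **Find a dose the tester tolerates, trying 10–20 μM first.** A Pol δ proofreading mutant with the same cassette should be inhibited, confirming activation.
5. **Score threefold dilutions over five days.** Retain combinations that inhibit more than the separate treatments predict.
6. **Recheck hits with kinase blots and cassette-free cells.** Extracts could alter expression or act independently of activation. They may also supply omitted nutrients, so confirm that the mutant still responds in their presence.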